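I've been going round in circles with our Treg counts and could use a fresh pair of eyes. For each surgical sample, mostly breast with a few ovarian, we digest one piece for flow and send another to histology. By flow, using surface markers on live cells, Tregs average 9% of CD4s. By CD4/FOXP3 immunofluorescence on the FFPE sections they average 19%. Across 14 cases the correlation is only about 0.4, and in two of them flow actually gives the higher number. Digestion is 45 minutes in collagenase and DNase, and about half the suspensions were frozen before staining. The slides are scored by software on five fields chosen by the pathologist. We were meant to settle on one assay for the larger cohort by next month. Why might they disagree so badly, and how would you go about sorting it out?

I suspect the two assays count different cells in different places. Field selection and patchy infiltrates could explain the scatter, and differing Treg definitions the twofold gap. With 14 cases, that correlation is also very imprecise. I would check these in order:

1. If you gate Tregs as CD25+CD127-low, reopen the flow files and count CD25+CD127+ cells separately. In breast tumors these can be FOXP3-positive and Treg-like, so histology would count cells your gate excludes. See whether adding them narrows the gap, checking the ovarian cases separately since the same may not hold there.
2. Rescore the existing slides across the whole tumor area, since five chosen fields may favor Treg-rich aggregates. Compare separate regions or blocks too, because flow can't be expected to match better than they match each other.
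3. Hand-count a few fields. Software easily misses dim CD4 cells while catching bright FOXP3 nuclei, which inflates the ratio. Adding CD3 excludes CD4-positive macrophages.
4. Split the flow results by fresh versus frozen, and by tumor type. Freezing can lower Treg recovery and CD25 staining. Look at the two reversed cases for low counts or mismatched tissue.
5. On three or four new samples, add intracellular FOXP3 and stain each digest both fresh and frozen. If FOXP3 closes the gap, your surface gate is missing cells that histology counts, and plotting CD25 against CD127 will show where they fall. Digesting PBMCs alongside will reveal epitope loss.

For a cohort study of abundance, I would choose whole-section CD3/CD4/FOXP3 staining, reporting cells per square millimeter as well as percentage, and accepting that some FOXP3-positive cells are activated conventional cells. Choose flow if you need detailed phenotypes or sorting, and then process every sample the same way.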